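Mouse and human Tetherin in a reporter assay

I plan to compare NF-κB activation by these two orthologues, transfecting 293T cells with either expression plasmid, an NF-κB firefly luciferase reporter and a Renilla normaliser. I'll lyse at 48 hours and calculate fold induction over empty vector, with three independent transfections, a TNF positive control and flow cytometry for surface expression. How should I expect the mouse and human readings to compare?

Let's separate Tetherin's two jobs. Holding virions at the membrane depends mainly on having two anchors joined by a coiled coil, and both orthologues do that. Signalling depends on the cytoplasmic tail, where clustered human Tetherin uses a dual-tyrosine motif and surrounding sequence to engage TRAF proteins and TAK1. Overexpression is enough to trigger this without virus. That ability is largely a feature of human and, more weakly, chimpanzee Tetherin, and the mouse protein lacks appreciable activity despite retaining the tyrosines.

Could we be hiding mouse activity by giving it human partners? For that, we'd need an interaction that works in mouse cells but fails almost completely in 293T cells. The TRAFs, TAK1 and IKK machinery are well conserved, and many mouse signalling proteins activate NF-κB perfectly well in these cells. The poor signalling of monkey Tetherins also points to a recently acquired property of the human tail. A mismatch is therefore an unlikely explanation, although we'd want a mouse cell line before making claims about mouse physiology.

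Could the mouse protein simply be poorly expressed? It would need a substantial shortfall to erase a clear response, and our flow cytometry should reveal that. We just need to remember that different species-specific antibodies don't give directly comparable brightness, so a shared extracellular tag or calibrated staining is useful if expression looks doubtful. TNF, meanwhile, tells us the reporter pathway works.

We should expect human Tetherin to give clear induction, roughly several-fold to a few tens of fold depending on plasmid dose, while mouse Tetherin stays at or near empty vector. With surface expression confirmed and TNF responding, we can read that as a real difference between the orthologues in NF-κB activation, and the plan can go ahead as written.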